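Does a genetic tool work in every cell where its promoter is supposed to be active?

Fly researchers use a repressor, GAL80, to switch a transgene off in chosen neurons. Yet some neurons expected to fall silent keep expressing it, probably because they make too little repressor. The general point is that a native gene's pattern doesn't guarantee a construct's reach.

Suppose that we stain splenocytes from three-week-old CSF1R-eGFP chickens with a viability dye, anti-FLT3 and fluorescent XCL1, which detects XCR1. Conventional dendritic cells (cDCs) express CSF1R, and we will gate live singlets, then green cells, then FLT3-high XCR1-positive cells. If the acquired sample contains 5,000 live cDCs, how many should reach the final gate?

This plan also trusts a construct to cover a whole population, and wherever coverage is partial, the missed members go uncredited. The cases line up as follows.

| Role | Fly | Chicken |
|---|---|---|
| Construct | GAL80 | CSF1R-eGFP |
| Assumed reach | All chosen neurons | All cDCs |
| Missed cells | Unsilenced neurons | Non-green cDCs |
| Error | Their role is wrongly excluded | Their number is omitted |

The comparison suggests fewer than 5,000, but it supplies neither a size nor a mechanism.

The size is a known fact about this line: roughly 20% of splenic cDCs are eGFP-negative or low, despite equal surface CSF1R. The reason is unknown. Expect about 4,000.

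To count them all, plot FLT3 against XCR1 on every live singlet and take the FLT3-high XCR1-positive cluster. Only then split it by eGFP, setting the boundary with a non-transgenic bird. The non-green share may vary between birds, so count both fractions in each animal instead of applying a correction.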